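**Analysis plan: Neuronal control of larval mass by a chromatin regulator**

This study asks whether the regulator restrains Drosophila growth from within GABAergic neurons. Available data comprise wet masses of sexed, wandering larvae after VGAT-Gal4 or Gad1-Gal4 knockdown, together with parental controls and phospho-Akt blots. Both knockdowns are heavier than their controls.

Agreement will not establish a shared site, because these drivers cover different, partly GABA-positive populations, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). Regardless of phospho-Akt, we will test Ilp2-Gal4 knockdown and subtract IPCs from VGAT-Gal4 using Ilp2-LexA with LexAop-Gal80. Within each sex, we will compare knockdown-minus-control mass with and without subtraction. Abolition will implicate IPCs, reduction will suggest several sites, and persistence will indicate other cells. Because this application is unvalidated, we will first confirm protein restoration in IPCs. Conclusions will name drivers without assigning a transmitter.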